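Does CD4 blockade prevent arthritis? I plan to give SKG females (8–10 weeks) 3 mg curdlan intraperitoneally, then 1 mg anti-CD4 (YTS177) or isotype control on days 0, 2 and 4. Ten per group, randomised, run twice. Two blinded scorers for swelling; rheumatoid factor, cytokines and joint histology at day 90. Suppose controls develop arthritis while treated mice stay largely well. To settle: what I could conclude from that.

One concern is that the antibody might kill the cells it coats. However, YTS177 is a non-depleting rat IgG2a that mainly coats and downmodulates CD4. Depletion would have to be substantial and sustained to explain three months of protection, and a modest dip in numbers would not do that. You can confirm this by counting CD3-positive, CD8-negative cells, since bound antibody can mask CD4 staining.

The other question is whether coverage lasts long enough. Three milligrams is about 10^16 molecules, against roughly 10^12 to 10^13 CD4 molecules in a mouse, so saturation is ample. With a half-life of days, blockade should span the first weeks of curdlan-driven T cell activation and largely fade well before day 90. Controls usually swell within several weeks, so your follow-up leaves reasonable time for a simple delay to show.

You could conclude that a short course of CD4 blockade begun at induction prevents, or strongly suppresses, curdlan-triggered arthritis in female SKG mice through day 90, provided histology agrees with the swelling scores. That supports a requirement for CD4-dependent T cell responses in initiating disease. Claims of permanent tolerance or reversal of established arthritis would need rechallenge or delayed treatment, respectively.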